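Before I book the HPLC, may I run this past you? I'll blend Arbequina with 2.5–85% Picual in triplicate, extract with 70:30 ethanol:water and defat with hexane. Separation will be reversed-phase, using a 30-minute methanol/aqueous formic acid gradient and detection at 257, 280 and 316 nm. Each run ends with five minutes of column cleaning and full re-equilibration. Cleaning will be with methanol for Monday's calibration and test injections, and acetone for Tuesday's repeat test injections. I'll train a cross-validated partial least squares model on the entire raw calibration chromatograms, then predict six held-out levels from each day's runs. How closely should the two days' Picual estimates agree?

At first sight, the two days should agree to within injection repeatability and a little drift, perhaps a few percentage points of Picual. The extracts and gradient are the same, cleaning comes after the phenolics have eluted, and full re-equilibration should leave the column ready for the next sample whichever solvent you use.

But you are giving the model the entire raw chromatogram, which includes the cleaning step. Methanol is almost transparent at your wavelengths. Acetone absorbs strongly at 257 and 280 nm, and as a neat solvent it still absorbs substantially at 316 nm. Tuesday's traces will therefore contain a block several minutes wide, probably saturating the detector at the two shorter wavelengths, where Monday's have only baseline and small wash peaks.

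Could the model ignore that region? Only if its coefficients there were zero or happened to cancel. Partial least squares will give some weight to noise and to late-eluting material that happens to correlate with blend level. Those weights may be small, but they will multiply a signal orders of magnitude beyond the calibration variation, over hundreds of points. Autoscaling would make this worse by magnifying the quiet baseline. Cross-validation will give no warning, because every calibration run has a methanol wash.

Since the acetone block should be similar in each run, I would expect a largely common offset in Tuesday's predictions. The six levels might stay in order while the values are badly wrong, possibly below 0% or above 100%. The direction and size depend on the fitted coefficients.

As planned, then, you should not expect the days to agree. Use methanol on both days, or cut every chromatogram to the analytical gradient before training and prediction, making sure the acetone has cleared before the next injection. With that change, agreement within a few points becomes a reasonable expectation.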